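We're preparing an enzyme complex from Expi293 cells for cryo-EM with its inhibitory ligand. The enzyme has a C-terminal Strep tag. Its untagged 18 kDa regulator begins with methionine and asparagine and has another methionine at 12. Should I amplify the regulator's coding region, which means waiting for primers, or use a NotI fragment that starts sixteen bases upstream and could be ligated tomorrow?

The quicker route carries extra sequence into a place where it can influence translation. That occasionally produces a protein lacking its beginning, probably by moving initiation downstream, and purification through a partner may accept it readily.

Your sixteen bases might thus give a regulator starting at residue 12. You could obtain a handsome map, find no terminus or ligand, and blame flexibility for residues that were never there.

Wait for the primers. Evidence is sparse, but a small remnant can leave an apparently truncated regulator dominant, assembled and unresponsive. Put only a clamp, site and Kozak element before the coding sequence, and keep the asparagine. Prepare a deliberate truncation starting at methionine 12 alongside it. Freeze grids once your regulator runs as one band roughly 1.2 kDa above that control and you've compared ligand responses for both complexes and the enzyme alone.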